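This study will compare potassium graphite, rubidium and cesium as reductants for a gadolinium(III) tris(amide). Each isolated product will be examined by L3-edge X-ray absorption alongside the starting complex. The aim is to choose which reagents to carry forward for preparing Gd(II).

Peak shifts will not rank reagents, since 5d occupation gives only about 1 eV or less. We will examine the second-derivative minimum 2–3 eV below the peak, which disappears when the tris(trimethylsilylcyclopentadienyl) analogue is reduced, possibly through a transition merging with the white line.

After validating this qualitative marker on independently characterized amides, we will compare each product, the precursor and their 1:1 mixture, cold, evacuated and with the beam unfocused, using identical calibration and processing. Reagents will advance if the minimum disappears, UV-vis bands survive XANES and subsequent air exposure raises the peak.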